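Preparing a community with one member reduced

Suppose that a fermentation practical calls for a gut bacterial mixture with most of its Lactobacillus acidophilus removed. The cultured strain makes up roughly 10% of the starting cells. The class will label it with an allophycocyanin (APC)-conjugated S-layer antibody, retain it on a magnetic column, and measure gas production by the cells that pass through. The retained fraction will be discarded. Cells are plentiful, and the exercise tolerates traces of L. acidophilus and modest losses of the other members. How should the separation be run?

Run an ordinary magnetic separation. The choice of procedure depends on which fraction will be used.

Even a strongly selective antibody can bring other live species into the retained fraction along with L. acidophilus. This matters when that fraction is sequenced or assayed, since their genes and activities would be credited to the target. For such work, the bead-bound sample is given 15 minutes in 0.25% (w/v) trypsin-EDTA at 37 °C before the column, and the eluate's purity is verified.

Here the retained fraction goes into the waste. Any other bacteria caught with it amount to a loss that the exercise allows, whether they were attached to the target, the antibody, the beads or the column. Proceed as follows.

1. Suspend the mixture evenly, and set aside an aliquot as a record of the starting community.
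2. Label with the APC-conjugated antibody, then wash off the excess so that free antibody does not occupy the magnetic particles.
3. Add anti-APC magnetic particles and allow them to bind according to the supplier's instructions.
4. Wash in magnetic separation buffer, centrifuging at 13,000 × g for 5 minutes.
5. Resuspend in separation buffer, keeping a little of this labelled input for cytometry.
6. Equilibrate the column in its magnet and load the sample, staying within the column's capacity.
7. Collect the flow-through and washes in a sterile tube. Leave the column in the magnet throughout, so that the target stays behind.
8. Compare the proportion of APC-positive cells in the input and the collected fraction by flow cytometry. Expect a large reduction, although traces of the target can remain.

Once depletion is confirmed, discard the column, transfer the collected cells into fermentation medium at the required density, and begin the gas measurements.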